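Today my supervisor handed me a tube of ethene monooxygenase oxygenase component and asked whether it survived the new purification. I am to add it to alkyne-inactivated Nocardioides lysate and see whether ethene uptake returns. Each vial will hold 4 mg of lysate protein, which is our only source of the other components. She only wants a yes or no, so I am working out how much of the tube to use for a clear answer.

One big dose could give me a false no. Too much oxygenase can depress the overall rate, probably because it spreads the scarce partners across incomplete complexes. I will centre the test on 0.1 × 4 mg = 0.4 mg and also run 0.1, 0.2 and 0.8 mg, comparing each with inactivated lysate alone. Even 1 mg might hide real activity. That guide comes from just one related enzyme, so my own curve must decide. If uptake stays at background, I will try less before blaming the purification.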